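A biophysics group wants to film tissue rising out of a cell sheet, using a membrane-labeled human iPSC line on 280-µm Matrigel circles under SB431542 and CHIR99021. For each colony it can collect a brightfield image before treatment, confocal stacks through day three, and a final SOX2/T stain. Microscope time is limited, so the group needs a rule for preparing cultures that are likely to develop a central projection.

The rule follows from what produces each measurement.

The stain reflects confinement, which distinguishes center from edge. Crowded colonies are confined too, so they usually show central SOX2 and marginal T. Selecting conditions by staining therefore cannot select for shape.

The stacks also reflect mechanics. Edge cells tend to move outward as central tension builds, and colonies induced when full mostly swell into domes. Crowding may upset those forces, although this explanation is unproven.

The initial image thus supplies the useful predictor, c = cell-covered area / island area. Avoiding domes requires c below 1. Within that limit, more cells tend to give longer protrusions, and about half coverage is the working minimum. Together these give approximately 0.5 ≤ c < 1.

When most islands meet this condition, apply 10 µM SB431542 and 3 µM CHIR99021 for three days with daily changes. Replace already confluent cultures with sparser ones. Verify in side views that a localized projection stands above a flat base. Because this line may differ, test c near 0.5, 0.7, 0.9 and 1, and choose by protrusion frequency and height.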